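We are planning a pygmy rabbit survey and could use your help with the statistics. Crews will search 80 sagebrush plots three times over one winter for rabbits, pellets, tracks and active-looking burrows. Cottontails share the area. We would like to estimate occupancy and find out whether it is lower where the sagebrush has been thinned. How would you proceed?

Begin by finding out how much your answer rests on uncertain evidence. The standard occupancy model accepts every detection, yet a pellet could be a cottontail's and a burrow could be abandoned. In American pikas, modeling true and false detection for each sign takes about a quarter off estimated initial occupancy, though it is unclear which estimate is better. For your rabbits, a cheap check comes first.

Keep a yes or no for each sign, plot and search, excluding old material. Grade each observation on the spot. A clear view of a pygmy rabbit in the plot is unambiguous, while a fleeting glimpse or pellets of borderline size are ambiguous.

Before winter ends, count the plots with nothing but ambiguous evidence. Fit the standard model, change those records to zero, and fit it again. If your conclusions about occupancy and thinning survive, stay with that model.

If they change, clear the sign from a sample of those plots and revisit that same winter. Treat some confirmed plots identically to show that residents are picked up this way. Should many doubtful plots prove vacant, try a false-positive model. Should most be in use, try one that lets detection vary among plots.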